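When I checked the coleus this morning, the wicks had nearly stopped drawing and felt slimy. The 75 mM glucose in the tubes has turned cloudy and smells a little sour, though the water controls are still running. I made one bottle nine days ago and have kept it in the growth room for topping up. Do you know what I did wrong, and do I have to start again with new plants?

Microbes have almost certainly grown in the glucose and clogged the wicks, with the warm bottle reinoculating every top-up. Keep the plants if their stems are firm at the wick, and replace any with soft, spreading browning.

1. Discard the solution and wicks. Replace the tubes, or soak them in 10% household bleach for 15 minutes and rinse well.
2. Filter sterilize fresh glucose (13.5 g/L) at 0.22 µm and refrigerate it in single-use portions.
3. Rinse the wounds with sterile water and fit autoclaved wicks, including on the controls.
4. Cover the tubes with foil and swap them every day or two instead of topping up.

Weigh the tubes to confirm uptake resumes within a day. If you need an accurate cumulative dose, restart, since delivery so far is uncertain.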